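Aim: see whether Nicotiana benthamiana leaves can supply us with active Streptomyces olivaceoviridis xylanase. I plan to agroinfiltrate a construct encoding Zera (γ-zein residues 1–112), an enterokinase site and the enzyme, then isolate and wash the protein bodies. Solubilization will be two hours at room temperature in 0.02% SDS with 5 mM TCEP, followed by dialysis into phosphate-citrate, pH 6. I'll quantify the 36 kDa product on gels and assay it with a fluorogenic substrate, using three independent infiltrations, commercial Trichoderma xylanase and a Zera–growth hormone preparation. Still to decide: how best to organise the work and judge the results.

Protein body recovery was developed around storage proteins and fusions to them, and it relies on dense, disulfide-linked particles that reducing agent can loosen. Zera supplies those properties. Solubilization followed by an activity assay further assumes a passenger that folds independently and tolerates the treatment. The 36 kDa size fits an intact fusion of Zera with a compact xylanase of roughly 21 kDa. Such enzymes are normally secreted and need no cofactor or partner subunit, so they suit folding in the endoplasmic reticulum.

The tag could nevertheless disturb folding or cover the active site. To defeat the aim, it would have to disable most molecules even after solubilization. That is unlikely, because assembly is driven by Zera's own repeats and cysteines, the enzyme is a separate domain beyond a linker, and a small substrate needs little clearance. Some loss of specific activity is plausible, and comparing samples before and after enterokinase cleavage would measure any hindrance.

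The solubilization could also damage the enzyme, but 0.02% SDS is about 0.7 mM, a mild exposure at room temperature, and this fold does not generally depend on disulfides. With neutralized TCEP and subsequent dialysis, substantial activity should survive. Some fusion may reassemble as the reductant leaves, which would reduce soluble recovery without necessarily inactivating it.

The plan should therefore yield active xylanase and can proceed as written. For each infiltration, keep samples of homogenate, washed bodies, solubilized material and clarified dialysate, and measure fusion content and initial rate in each. Success means activity proportional to the amount added and clearly above the identically processed Zera–growth hormone preparation. Report activity per milligram of fusion and per gram of leaf. The Trichoderma enzyme confirms that the assay works, but it is a different enzyme, so matching its specific activity is not required.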